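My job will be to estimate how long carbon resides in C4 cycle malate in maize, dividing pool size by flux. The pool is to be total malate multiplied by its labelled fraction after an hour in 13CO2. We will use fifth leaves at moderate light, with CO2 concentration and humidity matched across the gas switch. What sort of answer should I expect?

The switch might be suspected of disturbing photosynthesis, but the gases are matched.

My numerator bothers me more, because it hands a bulk signal to a single owner. Anything else that collects label gets included unnoticed. Dye-labelled preparations of virus-like particles show the danger, as contaminating vesicles can hold most of the dye attributed to the particles.

In an hour, label probably spreads into malate that has no part in photosynthesis. My pool would then be too big and the residence time too long, making the shuttle seem sluggish. Other labs' results don't all agree, so the error could be slight, and I'll have to measure it.

I'll regard the plateau-based time as a maximum and add replicate quenches at 0, 5, 10 and 20 s. Since nearly all aspartate is photosynthetic, I can regress percent unlabelled malate on percent unlabelled aspartate, sample by sample, and take 100 minus the intercept as the active percentage. Then I'll compare residence times from both pools, remembering that the regression assumes active malate turns over about as fast as aspartate, so it can't independently establish that time and will give too short a value if malate is slower.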